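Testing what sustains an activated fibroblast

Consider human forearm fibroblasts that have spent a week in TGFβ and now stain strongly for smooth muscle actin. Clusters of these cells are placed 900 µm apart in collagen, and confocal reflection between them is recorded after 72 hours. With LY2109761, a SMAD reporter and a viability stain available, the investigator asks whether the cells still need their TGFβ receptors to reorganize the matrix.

The answer requires a dose series scored on remodeling itself, because the response can be U-shaped. LY2109761 suppresses remodeling around 2 µM, yet at 20 µM it activates ERK and provokes remodeling unaided. SMAD is silent and cells are viable at both concentrations, so a single large dose can make the receptor look dispensable.

Prepare gels with 0, 0.25, 0.74, 2.2, 6.7 and 20 µM inhibitor, matching DMSO at 0.2% or less. After 90 minutes, add TGFβ to half the gels at each concentration. The other half reveal whether the compound alone lifts remodeling above vehicle.

Provided TGFβ clearly increases the signal, express inhibition as (T − D)/(T − C), where T is TGFβ alone, D is TGFβ with drug, and C is vehicle. Examine individual doses, since a sigmoid fit conceals a rebound. Adopt the lowest concentration that suppresses both remodeling and SMAD without increasing cell death or the ratio of phosphorylated to total ERK.

These concentrations rest on limited evidence from one culture system, so locate the window in your own cells.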